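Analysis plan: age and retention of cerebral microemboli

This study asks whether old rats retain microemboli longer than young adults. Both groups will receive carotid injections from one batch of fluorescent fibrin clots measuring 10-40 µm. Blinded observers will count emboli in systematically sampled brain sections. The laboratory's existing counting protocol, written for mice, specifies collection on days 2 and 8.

Collection will move to the first hours, because rat vessels and parenchyma can lack detectable clots by one day, concealing any age difference. As supporting evidence is limited, both ages will be piloted at 0, 1, 3, 6 and 24 hours.

Each injection will contain a low, fixed dose of distinguishable non-degradable microspheres. Animals with few or none will be excluded as delivery failures. Retention will equal the clot-to-microsphere ratio divided by the same age group's initial ratio. Ages will be compared at a time when young rats still have readily countable clots.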